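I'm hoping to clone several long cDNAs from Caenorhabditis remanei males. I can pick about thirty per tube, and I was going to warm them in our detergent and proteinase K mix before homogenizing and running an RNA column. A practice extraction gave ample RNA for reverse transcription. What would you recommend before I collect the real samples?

Leave out the warm digestion. It can fragment long transcripts while still delivering ample RNA, and homogenizing afterwards cannot undo that. Put washed, intact males into 350 µL of RLT plus 1% beta-mercaptoethanol and bead-mill at once. Try a 5 mm steel bead at 20–30 Hz for 2 minutes, twice, then clear the lysate and purify. You should recover a similar amount in much better condition. Support comes only from limited C. elegans work, so first confirm sharp ribosomal peaks by capillary electrophoresis on practice pools of your males.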